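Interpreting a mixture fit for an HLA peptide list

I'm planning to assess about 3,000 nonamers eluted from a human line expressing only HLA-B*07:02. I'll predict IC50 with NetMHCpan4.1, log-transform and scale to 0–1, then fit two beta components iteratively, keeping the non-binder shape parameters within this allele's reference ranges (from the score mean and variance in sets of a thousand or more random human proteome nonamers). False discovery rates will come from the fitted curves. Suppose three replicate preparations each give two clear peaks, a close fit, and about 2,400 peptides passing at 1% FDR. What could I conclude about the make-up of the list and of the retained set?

The peptides begin on B*07:02 molecules and pass through capture, elution, clean-up and mass spectrometry. Unstable complexes and poorly recovered or poorly ionising peptides are lost along the way, while co-purifying fragments and misassigned spectra can enter. Selecting nonamers removes other ligand lengths. The final numbers therefore describe the identified nonamer list, and not the whole surface repertoire.

Prediction then converts each sequence into a score. Contaminants mostly join the low peak, along with any genuine ligands that the predictor misses, while a wrong sequence with the right anchors can join the high peak. Because B*07:02 has a distinctive, well-predicted motif with proline at position 2, and only a small percentage of unrelated sequences score well, these crossovers should be limited. Two clear peaks and a close fit support that separation.

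At the fitting step, the reference shape might conceivably depend on the number of random peptides sampled. However, the shape parameters come from the mean and variance, which are properties of the score distribution. Sample size changes their precision, with little systematic shift at a thousand or more peptides, and the mixture weight handles the number of non-binders separately. With roughly 600 low-scoring peptides, about 24 false passes corresponds to a 4% tail. Even an implausibly large doubling of that tail through sampling error would only raise the FDR to 2%.

The list can reasonably be read as roughly four-fifths B*07:02 binders, with the fitted weight giving the best estimate, and roughly one-fifth peptides that score like non-binders. The retained 2,400 form a high-confidence binder set in which about 24 are expected to come from the non-binder component. That 1% is separate from the spectrum identification FDR, and the rejected 600 may still include some genuine weak or atypical ligands.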